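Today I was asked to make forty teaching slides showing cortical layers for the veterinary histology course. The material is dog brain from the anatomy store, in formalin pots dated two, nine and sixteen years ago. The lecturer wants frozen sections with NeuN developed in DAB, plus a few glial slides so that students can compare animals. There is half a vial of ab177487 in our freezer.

Using up that vial is tempting, but the dates on the pots worry me. In human cortex, this rabbit monoclonal is fine after a year of fixation yet can reveal almost nothing after five. I could end up showing students an apparently empty cortex that is full of neurons.

Abcam ab104224, a mouse monoclonal, is my better candidate because it can tolerate around twenty years. Both are monoclonal, so that label tells me nothing useful. Reports are not consistent between labs, and I cannot assume dogs behave like people, so I will try both antibodies on the two-year and sixteen-year brains.

I will give 50-μm sections 20 minutes of heat retrieval in pH 6.0 citrate, use ab104224 at 1:5,000 for 18 hours at room temperature, and keep development time equal. Whichever antibody shows neurons through the cortical depth in the oldest brain gets the job.

The handout also needs a warning. Paler NeuN, Iba1 or Nissl, or heavier GFAP, may reflect time in the pot. Students should compare intensity only between similarly stored animals.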